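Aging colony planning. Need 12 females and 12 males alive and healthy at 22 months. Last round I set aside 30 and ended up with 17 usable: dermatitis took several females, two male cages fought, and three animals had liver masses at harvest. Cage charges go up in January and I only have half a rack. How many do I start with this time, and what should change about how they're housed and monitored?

Start with 48, ideally 25 females and 23 males. Your yield was 57%, so 42 would give 24 only on average. Even 48 could leave one sex short unless losses improve, so if 12 of each is a hard minimum, start 27 or 28 per sex. Allow 11 to 13 cages, plus a few spaces for separations. Assuming these are B6, I'd make these changes:

1. House females in fives and males in threes or fours, grouped at weaning. Never remix males or return them after breeding. Transfer clean, dry nesting material at cage changes, avoid single-entrance shelters, and remove aggressors promptly.

2. Check skin weekly and trim hind nails at the first scratching or lesion, repeating every week or two as needed. Early trimming is among the most effective treatments for ulcerative dermatitis. Agree on treatments with your vet beforehand, since systemic anti-inflammatories may affect your readouts.

3. Record weight and body condition monthly, then weekly from 18 months, checking teeth and palpating abdomens too. Tumors can mask weight loss. Request a vet review for 10% loss or declining condition, and set humane endpoints in advance.

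4. Expect some liver masses regardless of housing, especially in males. Aim to reach harvest with 14 or 15 apparently healthy mice per sex, define exclusions now, and necropsy every animal.

5. Review numbers at 12 and 18 months. If either sex is below about 17 at 18 months, arrange replacements then, allowing a month to acclimate and recording source as a variable.

Twelve cages from weaning comes to about 7,800 cage-days, so price that at January's rate against buying older mice. JAX sells aged B6, and the NIA colony is worth checking if your project is eligible. Buying may be better for wild types, while a custom strain needs aging in house. Either way, schedule young controls from the same source to be ready on the same harvest days.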